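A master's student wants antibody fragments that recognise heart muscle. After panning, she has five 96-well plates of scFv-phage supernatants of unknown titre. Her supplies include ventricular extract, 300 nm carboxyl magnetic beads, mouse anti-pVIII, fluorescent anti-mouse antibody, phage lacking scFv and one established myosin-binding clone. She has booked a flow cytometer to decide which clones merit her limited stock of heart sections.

**Question 1. At what point should she remove unbound phage, and why?**

She should remove them only after anti-pVIII staining. An earlier wash leaves behind nonspecifically stuck phage, which then stain well, so a high-yielding clone can be mistaken for a binder. Keeping free phage present can make background lower and less dependent on titre. They probably capture excess antibody and take it away in the later wash, while enough label remains to reveal binders.

**Question 2. How should she carry out the screen?**

She couples the extract covalently to the beads and verifies the coating with antibodies against known heart proteins. She combines 40 µL of beads, bearing about 200 ng of protein, with 100 µL of each supernatant overnight at 4°C. With no spin, wash or buffer change, she adds anti-pVIII at 1 µg/mL and shakes for one hour at room temperature.

She then spins at 8,000 × g for 10 minutes, adjusted for her plates, discards the liquid and washes once in PBS. After staining with secondary at about 4 µg/mL, she records the geometric mean of 10,000 events. She divides this by the average for scFv-free phage over the expected titre range. A ratio of two or more is a usable, though arbitrary, cutoff.

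**Question 3. What must she check before and afterwards?**

The approach rests on one system and its explanation is untested. Beforehand, she should run control phage from about 10^8 to 10^10/mL with and without the early wash, and adopt whichever gives the flattest, least variable background. Her myosin binder will show whether competition dims positives too much. Raising the antibody concentration could cancel the benefit and calls for another check.

Afterwards, she should titre and sequence the hits and stain sections with them, because brightness also depends on antigen abundance, phage yield and scFv display.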